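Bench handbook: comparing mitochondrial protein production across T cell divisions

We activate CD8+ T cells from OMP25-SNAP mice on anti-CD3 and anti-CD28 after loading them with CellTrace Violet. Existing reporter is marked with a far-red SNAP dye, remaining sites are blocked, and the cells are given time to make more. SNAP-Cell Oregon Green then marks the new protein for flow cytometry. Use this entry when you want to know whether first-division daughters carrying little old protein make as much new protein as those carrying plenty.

Read the green signal straight after washing, without the customary 30-minute washout at 37°C. In warm cells, mitophagy carries labeled protein to lysosomes, where it is degraded and acid can quench the dye. Daughters with little old label lose green fastest, so a rest makes them look like poor producers even when every tube is timed identically.

1. Label with 5 µM Oregon Green for 30 minutes at 37°C. Include tag-negative and freshly blocked cells to reveal background.
2. Wash promptly two or three times in cold buffer, spinning for five minutes at 4°C. This removes dye while slowing clearance.
3. **Put one aliquot on ice and acquire it immediately.** Keep essential staining brief and cold. This is your best synthesis estimate, although it still reflects earlier turnover.
4. Confirm that tagged cells clearly exceed both controls, because free dye may remain. If they do not, add washes or use less dye. If a warm rest is unavoidable, use the shortest that works and confirm similar retention between subsets.
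5. Straight after labeling, give parallel aliquots 20 nM bafilomycin A or vehicle and return them to 37°C. Read at 30, 60 and 120 minutes to measure loss separately. Two hours with 1 µM CCCP provides a positive control for loss.
6. Gate by division and old-label intensity, since pooling hides the fast subset. Calculate S(t) as the median fluorescence minus that of time-matched tag-negative cells. Report S(0) for synthesis and S(t)/S(0) for retention.
7. Interpret a dim population that emerges during the chase and shrinks with bafilomycin as clearance. The drug may only slow the loss, so it cannot replace step 3.

This behavior is established for one reporter in recently activated mouse CD8+ cells. The cold handling and background corrections are reasoned precautions, and the assay cannot separate quenching from destruction.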